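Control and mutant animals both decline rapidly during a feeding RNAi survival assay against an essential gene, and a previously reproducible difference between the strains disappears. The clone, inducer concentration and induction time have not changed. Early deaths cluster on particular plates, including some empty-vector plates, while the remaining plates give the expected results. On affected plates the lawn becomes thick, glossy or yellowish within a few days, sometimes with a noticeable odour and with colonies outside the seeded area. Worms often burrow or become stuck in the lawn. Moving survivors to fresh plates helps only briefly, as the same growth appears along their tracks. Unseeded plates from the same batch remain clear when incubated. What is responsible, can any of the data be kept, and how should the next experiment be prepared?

The likeliest cause is bacterial contamination, which worms carry to fresh plates in their gut and on their cuticle. It can kill them directly and displace the RNAi bacteria, obscuring the strain difference. Clear unseeded plates point to entry with the cultures, during seeding or with the worms.

To find the source, incubate seeded plates without worms, streak each culture on LB, and let stock worms crawl over separate plates. Foreign growth without worms implicates the cultures or seeding reagents, while growth only after adding worms implicates the stocks or picking.

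Exclude affected plates entirely, based on lawn appearance rather than survival, applying the same rule to every group and reporting the exclusions. Censoring when growth became visible is insufficient because exposure began earlier. Plates that stayed clean and received no worms from affected ones can be kept as provisional data if all groups are represented, but confirm the result in a clean repeat.

Prepare that run as follows.

1. Restreak the RNAi clone and empty vector from frozen stocks on ampicillin and tetracycline, assuming the usual HT115 system. Verify the insert and grow single colonies in fresh LB with 100 µg/ml ampicillin, alongside an uninoculated control.

2. Bleach both worm strains, let them recover for two or three well-fed generations, and bleach again to synchronise. Transferring alone will not clean them.

3. Replace the buffers and IPTG stock, filter sterilising the latter, and clean the pipettes and plate boxes.

4. Pour fresh plates with 25 to 50 µg/ml carbenicillin and your usual IPTG concentration. Seed aseptically and incubate a few from each batch for three days before using the rest.

5. Spread about 120 worms per group over six plates, so that losing one matters little. Flame the pick between plates, never pool animals at transfers, and remove suspect plates immediately.

If the growth returns after bleaching, suspect resistant spores or a contaminated bacterial stock, and thaw fresh worms and obtain a new copy of the clones.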